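Geneticists date a population's spread by fitting a one-expansion model to the differences between DNA sequences. If there were two expansions, the model follows the dominant peak and may still pass its fit test. In general, an imposed structure can displace an estimate without spoiling the fit.

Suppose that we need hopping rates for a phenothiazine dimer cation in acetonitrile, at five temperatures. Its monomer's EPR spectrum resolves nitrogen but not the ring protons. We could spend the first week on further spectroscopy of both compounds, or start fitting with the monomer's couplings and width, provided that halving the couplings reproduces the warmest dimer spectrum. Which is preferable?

The second route imposes a structure in which only nitrogen exchanges, and the rate, like the date, must accommodate it. Hopping also averages protons, narrowing the lines, so suspect poor fits or exaggerated rates.

Take the first route. Success with halved couplings would not establish that protons are negligible or exchange is at its fast limit, because their narrowing can probably offset hopping broadening. Spend the week on frozen-solution proton ENDOR. If both compounds match, exchange the largest isotropic couplings alongside nitrogen, and refit the monomer's residual width at each temperature with exchange negligible. Then fit the dimer's rate alone, comparing results with and without protons to test the suspicion.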